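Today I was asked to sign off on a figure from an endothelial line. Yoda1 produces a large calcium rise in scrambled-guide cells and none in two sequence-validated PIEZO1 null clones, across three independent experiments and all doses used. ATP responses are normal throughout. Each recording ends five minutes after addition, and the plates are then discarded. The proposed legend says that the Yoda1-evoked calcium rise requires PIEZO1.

Approve the legend and use the ordinary comparison of calcium responses. I'll summarize the baseline-corrected peak for each genotype and dose within each experiment, then compare genotypes with experiments as the replicates. The ATP traces should appear alongside, since they show that the clones were loaded with dye and could respond.

I did pause over whether a flat calcium trace is enough. It falls short when someone uses it to explain transcripts or proteins measured hours or days later. Those effects often go away with PIEZO1 too, but some can persist, and reports conflict. Such a claim would need a knockout comparison for each endpoint in these cells, with null clones to interpret anything left over.

Here the experiment ends at five minutes, and the claim concerns the very signal that was recorded. There is no extrapolation to a later outcome and no residual to explain. Agreement between two validated clones also makes a clonal quirk unlikely. The figure can go ahead without additional experiments.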